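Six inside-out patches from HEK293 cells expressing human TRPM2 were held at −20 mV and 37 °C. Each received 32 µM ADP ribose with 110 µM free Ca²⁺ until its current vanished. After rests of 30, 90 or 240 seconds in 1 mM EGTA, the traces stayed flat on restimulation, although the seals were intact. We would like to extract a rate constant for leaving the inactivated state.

The usual approach treats EGTA as Ca²⁺-free and assigns a rate of zero, but this overlooks the roughly 1 nM Ca²⁺ that remains.

Consider a cycle linking active and inactivated channels, each with or without Ca²⁺. Detailed balance requires that whatever factor Ca²⁺ contributes toward inactivation, inactivation contributes equally toward Ca²⁺ affinity. Call the resulting apparent dissociation constant K. At binding equilibrium, the ratio of occupied to empty inactivated channels is [Ca²⁺]/K. Letting empty ones escape at rate k₀ gives

k(observed) ≈ k₀ / (1 + [Ca²⁺]/K).

Flat traces can thus reflect a tiny K, as appears true of human TRPM2. The remedy is to shrink [Ca²⁺], which approximately equals the chelator's apparent dissociation constant × total Ca²⁺ / unbound chelator.

Use 10 mM CDTA at pH 7.1, giving calculated low picomolar levels. Exclude Mg²⁺, which occupies CDTA, and ADP ribose, which stabilizes the trapped state. Apply a few 1–2 s test pulses and fit normalized peaks against accumulated wash time, allowing an incomplete plateau. Since the supporting evidence is only qualitative, verify that CDTA restores current after an equal EGTA rest fails.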